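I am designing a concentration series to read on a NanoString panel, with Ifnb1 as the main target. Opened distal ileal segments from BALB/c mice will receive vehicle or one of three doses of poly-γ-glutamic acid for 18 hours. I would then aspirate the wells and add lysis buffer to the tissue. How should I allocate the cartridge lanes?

Allow two lanes per well. Villi can drop off during culture, and they show this Ifnb1 induction while the leftover tissue shows no clear increase. Aspirating them could flatten your whole curve.

Try spinning the medium plus cold PBS rinses at 500 × g for 5 minutes at 4 °C, verifying recovery microscopically. Lyse the pellet at once and homogenize the segment apart. Villi respond more when their segment bears a Peyer's patch, so build each mouse's series from one segment type. Plot a separate dose curve for each fraction.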